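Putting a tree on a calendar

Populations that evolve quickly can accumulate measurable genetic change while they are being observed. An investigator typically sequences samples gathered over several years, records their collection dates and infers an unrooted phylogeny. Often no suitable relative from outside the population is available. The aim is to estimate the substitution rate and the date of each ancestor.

Related samples share branches, so their distances from the root are not independent. Root-to-tip regression, which TreeTime and rtt use for rooting, ignores this and can misplace the root. Branch durations then conflict with substitution counts. Even under a true strict clock, expect roughly one to two fits in five to fail diagnostics, whereas failures are rare with the correct root.

Use regression only to explore temporal signal, however high its R². Estimate the root within the dating fit, using BactDating, treedater or LSD with root search enabled. For example, express branch lengths in substitutions and run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.

Next, use DiagnoDating to compare observed branch lengths with those simulated on the dated tree, and to test residuals on posterior trees. If a regression-rooted analysis fails, first refit jointly and compare the roots. Persistent failure suggests rate variation, recombination, population structure or weak temporal signal.

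These expectations rest on limited simulations and do not describe the size of date errors, so check each dataset. Passing does not prove its dates correct.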